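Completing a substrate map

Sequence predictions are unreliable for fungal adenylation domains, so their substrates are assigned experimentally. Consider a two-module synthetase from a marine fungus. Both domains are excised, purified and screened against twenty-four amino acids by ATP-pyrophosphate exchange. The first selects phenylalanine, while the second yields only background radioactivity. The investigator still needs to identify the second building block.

The next step is to change the assay. Label enters ATP through the back reaction, so a healthy domain whose adenylation is effectively irreversible looks just like a dead one. Recloning would leave that difficulty untouched. Hydroxylamine instead converts the adenylate to a hydroxamate, and forward activity is enough.

For every panel member, prepare 300 µL containing 10 µM domain, 5 mM amino acid, 10 mM ATP, 15 mM MgCl₂, 150 mM hydroxylamine and 75 mM Tris, all at pH 8. Leave it for 16 hours at 30 °C. Stop with 300 µL of 10% ferric chloride hexahydrate and 3.3% trichloroacetic acid in 0.7 M HCl. Clarify, record absorbance at 540 nm and deduct the matching enzyme-free blank. The leading substrate is a candidate if it clearly exceeds a reaction without amino acid. Only when this screen also fails should suspicion turn to the construct or panel.

Confirmation comes from the intact mass of a construct bearing its phosphopantetheinylated carrier. Some modules attach several residues when substrate is plentiful, so the predicted peak may be missing despite a correct assignment. About two equivalents of amino acid and ATP favour single loading.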